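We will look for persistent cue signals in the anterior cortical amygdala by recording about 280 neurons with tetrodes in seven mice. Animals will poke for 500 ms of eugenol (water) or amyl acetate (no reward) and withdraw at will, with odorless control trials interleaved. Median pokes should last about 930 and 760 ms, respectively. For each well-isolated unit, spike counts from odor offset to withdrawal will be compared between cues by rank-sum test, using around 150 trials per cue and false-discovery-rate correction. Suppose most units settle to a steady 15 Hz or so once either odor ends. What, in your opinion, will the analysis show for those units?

The thing I'd work out first is how long you are counting for. The odor ends at 500 ms, so the median window is about 430 ms after eugenol and 260 ms after amyl acetate. A unit firing at 15 Hz after both will give roughly 6.5 spikes in one and 3.9 in the other, a 65% excess with no difference in firing rate.

Would noise hide that? With approximately Poisson firing, the standard deviations are about 2.5 and 2.0 spikes, perhaps nearer 3 once poke durations vary. With 150 trials per cue, the standard error of the difference is then roughly 0.35 spikes, against a gap of about 2.5. That is around seven standard errors, where two or three would suffice. The rank-sum test will detect it easily, and false-discovery-rate correction won't help, because the counts really do differ. The odorless trials won't repair the comparison either, since they have their own withdrawal times.

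Longer pokes could also change the firing rate itself, for instance if activity ramps before withdrawal. For units that hold a steady 15 Hz, though, that contributes little, and the unequal window is enough to produce the effect.

I expect nearly all of those units to come out significantly cue-selective, almost all preferring eugenol. It will look like a widespread persistent signal for the rewarded odor, but it will reflect counting time. Instead, count in a fixed window, say 500 to 700 ms after odor onset, using only trials in which the mouse stays throughout, or compare trials matched for poke duration. Dividing by duration removes the mean bias, but short windows give more zeros and differently shaped distributions, which can still affect a rank test. With equal windows, those steady units should show no cue difference beyond chance, and any units that still discriminate are your candidates for a persistent signal.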